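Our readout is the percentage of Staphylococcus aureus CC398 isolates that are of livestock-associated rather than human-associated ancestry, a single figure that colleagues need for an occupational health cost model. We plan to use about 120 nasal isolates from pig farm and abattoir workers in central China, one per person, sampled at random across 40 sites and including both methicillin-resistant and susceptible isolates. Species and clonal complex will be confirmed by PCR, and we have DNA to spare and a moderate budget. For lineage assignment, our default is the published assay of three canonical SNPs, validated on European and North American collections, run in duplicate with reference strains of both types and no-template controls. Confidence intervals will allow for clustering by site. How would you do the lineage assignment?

Your sampling looks right for the figure you want. One isolate per person, random selection and allowance for clustering cover the design, and including susceptible isolates avoids favouring one lineage. Duplicates and controls should catch bad reactions, too. So what's left is whether a correctly read SNP means the same thing in central China as where it was validated.

Those three SNPs mark branches of a tree built from particular isolates. S. aureus is fairly clonal, so I'd expect descendants of the familiar livestock clade to be called correctly anywhere. But China has substantial CC398 diversity of its own, and a local lineage might have split off before the markers arose, or moved into pigs separately. It could give a clean human-type result despite a livestock history. Your reference strains wouldn't expose that, and duplicates would just agree.

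Would it matter for a single percentage? With 120 isolates, sampling error is up to about nine points either way before clustering, so a few wrong calls wouldn't. But a misassigned lineage would be wrong every time, and if it were common in these workers it could shift the estimate by tens of points. We don't know that it's there, but nothing in the plan would tell us.

Adding scn and tet(M) might flag trouble, though both are mobile and couldn't settle ancestry. We could sequence a subset, but even no disagreements in thirty leaves room for about 10% error, and any disagreement would probably send us back for the rest. You have spare DNA, and 120 short-read bacterial genomes should fit a moderate budget.

So I'd sequence them all in place of the SNP assay, and assign ancestry from a recombination-filtered core-genome tree that includes public Chinese and international genomes from both pigs and people. Report any isolates that remain unresolved, and carry them into the cost model as a range around your percentage.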